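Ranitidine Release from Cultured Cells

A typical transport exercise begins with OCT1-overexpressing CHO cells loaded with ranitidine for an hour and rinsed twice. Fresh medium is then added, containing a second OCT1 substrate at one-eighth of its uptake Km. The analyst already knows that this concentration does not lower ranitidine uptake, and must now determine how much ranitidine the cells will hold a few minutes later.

Low external occupancy and uninhibited uptake suggest little effect, but neither describes export. An incoming substrate can inhibit efflux, roughly doubling retention within two minutes, perhaps by building up at the transporter's inner face.

Measure cellular ranitidine with and without the second substrate at zero, 30 seconds, and 2, 5 and 10 minutes. Divide treated by control content. Ratios above one that disappear in empty-vector cells indicate inhibited OCT1 export. Direct measurement is essential because the twofold estimate rests on little evidence, and some pairs stimulate release or do not interact.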